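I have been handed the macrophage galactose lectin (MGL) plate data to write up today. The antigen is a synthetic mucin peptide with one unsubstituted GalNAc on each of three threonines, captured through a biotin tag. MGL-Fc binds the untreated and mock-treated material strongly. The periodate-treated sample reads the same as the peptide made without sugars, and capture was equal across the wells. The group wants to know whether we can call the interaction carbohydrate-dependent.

My first question is whether oxidation could have left anything for MGL to recognize. That matters with large, heterogeneous glycoproteins, where 3-substituted galactose or GalNAc can sit beneath outer sugars and escape cleavage. On such material, weak MGL binding can even strengthen after periodate, perhaps through better access to those residues.

This peptide has just one unsubstituted GalNAc at each site. Its neighboring hydroxyls at positions 3 and 4 are free, so periodate cuts the very part that MGL binds. Beneath it there is only threonine. With no resistant inner sugar present, I would predict a simple loss, and that is what the plate shows.

I can therefore use the oxidized sample as an ordinary negative control. The mock sample accounts for handling, equal capture rules out missing antigen, and the unglycosylated peptide independently supports the conclusion. I will subtract the reagent blank, plot the four conditions with their replicates, and write that MGL binding to this peptide depends on intact GalNAc.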